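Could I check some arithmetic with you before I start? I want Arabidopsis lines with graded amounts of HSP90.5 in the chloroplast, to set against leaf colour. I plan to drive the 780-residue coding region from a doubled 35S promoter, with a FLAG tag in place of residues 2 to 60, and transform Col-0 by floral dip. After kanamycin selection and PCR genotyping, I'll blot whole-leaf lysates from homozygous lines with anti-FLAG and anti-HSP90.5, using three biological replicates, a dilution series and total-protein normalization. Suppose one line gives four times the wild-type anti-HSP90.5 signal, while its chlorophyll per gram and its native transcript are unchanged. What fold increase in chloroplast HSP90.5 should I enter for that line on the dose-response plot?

Let's follow one of your transgenic molecules from the ribosome. HSP90.5 is made in the cytosol, and roughly its first 60 residues are the transit peptide that takes it through the chloroplast import machinery. Your construct replaces that address with FLAG. The chain emerges with a short acidic tag that the import receptors won't recognize, so it folds in the cytosol and stays there until it is degraded. Meanwhile, native precursors enter the chloroplast and are cleaved as usual.

When you grind the leaf, the two pools mix. Both carry the mature sequence, so anti-HSP90.5 sees both, and they run at almost the same size. Your fourfold signal would be a valid whole-leaf measurement, made up of about one part native chloroplast protein and three parts cytosolic protein. The unchanged native transcript argues against silencing, and the unchanged chlorophyll fits an unaffected chloroplast.

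Could the tag upset dimerization, or could a tagged subunit ride in with a native partner? The main dimerization domain is at the C terminus, which you leave intact, so pairing should be possible. However, precursors are generally imported as unfolded single chains, and native HSP90.5 dimerizes after arrival. Even doubling the chloroplast pool would require a third of the extra protein to get in without a targeting signal, which is very unlikely.

So the value for that line is about 1-fold, meaning no increase, and these lines won't give you a chloroplast dose series. Before dipping, rebuild the construct with the transit peptide intact and FLAG either a few residues beyond the cleavage site or at the C terminus. Then confirm that the tagged protein is processed and protected from thermolysin in intact isolated chloroplasts, and use the chloroplast signal for your plot.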